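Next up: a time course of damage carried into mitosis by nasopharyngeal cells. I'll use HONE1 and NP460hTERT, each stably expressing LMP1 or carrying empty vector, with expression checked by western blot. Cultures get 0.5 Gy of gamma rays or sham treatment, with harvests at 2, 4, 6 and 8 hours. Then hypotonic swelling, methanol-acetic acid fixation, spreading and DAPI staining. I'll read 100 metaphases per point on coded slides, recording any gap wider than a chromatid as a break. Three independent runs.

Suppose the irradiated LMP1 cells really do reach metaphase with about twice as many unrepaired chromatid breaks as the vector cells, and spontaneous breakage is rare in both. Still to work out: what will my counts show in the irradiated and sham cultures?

Your counts depend on whether anything between the flask and the microscope adds or hides breaks. Hypotonic swelling loosens chromatin, methanol-acetic acid extracts some protein, and spreading stretches chromosomes, so these steps can produce pale patches. Those are usually narrower than a chromatid, however, and your width rule excludes them. Repair during swelling should erase very few breaks in already condensed chromosomes, and fixation ends it.

DAPI shows DNA without identifying telomeres, so you could conceivably mistake a natural chromatid end for a fresh break. But you are scoring a discontinuity along a chromatid, with its sister alongside as a guide, and a normal end doesn't look like that. DAPI's dimmer GC-rich bands also seldom resemble a full-width gap. To pull a true twofold difference down to 1.5-fold, false calls would have to be as frequent as real breaks in the irradiated vector cells. That is unlikely, and it would be obvious in your shams.

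You don't mention colcemid, and irradiation will temporarily reduce entry into mitosis, particularly at the early harvests. That could make finding 100 metaphases slow, but it doesn't dilute breaks per metaphase. If you use colcemid, keep the exposure short and identical across cultures so that each harvest samples its own time window.

You should see about twice as many chromatid breaks per metaphase in irradiated LMP1 cells as in their matched vector controls, in both HONE1 and NP460hTERT, with all the shams near zero. Absolute counts will probably be highest at 2 hours and fall towards 8 hours, as later arrivals have had longer to repair, so the ratio will be noisier where breaks become scarce. The excess will reflect more damage carried into mitosis, although these counts alone won't distinguish a weaker G2 checkpoint from poorer repair.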